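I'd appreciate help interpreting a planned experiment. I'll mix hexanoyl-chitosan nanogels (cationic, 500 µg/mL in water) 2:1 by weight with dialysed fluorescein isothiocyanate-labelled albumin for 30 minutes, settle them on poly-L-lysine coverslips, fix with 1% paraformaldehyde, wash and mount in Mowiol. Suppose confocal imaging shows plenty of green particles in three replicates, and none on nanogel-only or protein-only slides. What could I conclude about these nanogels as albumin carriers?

The blank nanogel-only slides rule out autofluorescence, and the blank protein-only slides show that the albumin does not form visible particles by itself on poly-L-lysine or during fixation. The green particles therefore need both components.

Could the dye be responsible? Free fluorescein is anionic and could stick to a cationic, partly hydrophobic gel. However, your label is covalently attached through a thiourea bond that is stable over 30 minutes in water, and dialysis removes the unreacted dye, leaving little to light up plenty of particles. Binding through the attached dye is also unlikely to be the main force. Albumin already carries a substantial negative charge near neutral pH and has pockets for fatty acyl chains, so it suits hexanoyl-chitosan with or without a few fluoresceins.

You could conclude that the nanogels reproducibly bind albumin on simple mixing at 2:1 by weight, which supports their use as albumin carriers. Loading efficiency and release are separate measurements, but these images would be good qualitative evidence that the particles pick up the protein.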